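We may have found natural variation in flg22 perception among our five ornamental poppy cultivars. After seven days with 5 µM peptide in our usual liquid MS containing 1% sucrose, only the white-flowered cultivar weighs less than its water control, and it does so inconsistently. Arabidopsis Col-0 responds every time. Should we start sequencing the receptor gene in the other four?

Repeat the assay without sucrose before sequencing anything. That ingredient can make responsive poppies look insensitive and inflate differences among cultivars. Col-0 is inhibited regardless, so its success cannot establish that the recipe suits poppy.

Give all five cultivars water or 5 µM flg22 in sucrose-free MS with vitamins, pH 5.7, at 500 µL per well. Run a matching 1% sucrose set, since sugar's role is not firmly established. Keep MS strength the same and change no medium during the seven days. Weigh at least eight seedlings per group, and do an independent repeat.

Score each cultivar, medium, and experiment as 100 × (1 − mean treated weight / mean mock weight). Responsive poppies should end up about a quarter lighter without sugar. If your cultivars then behave alike, describe the original contrast as medium-dependent.

For any that still show nothing, measure the reactive oxygen burst with Amplex Red on roots or luminol on leaf discs. Sequencing becomes a reasonable next step if that response is missing too.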